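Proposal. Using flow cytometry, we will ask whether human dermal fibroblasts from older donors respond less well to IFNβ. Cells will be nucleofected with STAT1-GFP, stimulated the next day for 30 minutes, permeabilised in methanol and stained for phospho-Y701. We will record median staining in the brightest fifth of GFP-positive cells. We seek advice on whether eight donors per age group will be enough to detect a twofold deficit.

Review. The sample size depends on how much of a true deficit survives into the measurement, and this design selects the cells with the greatest excess of the measured protein. At unnatural concentrations, a signaling intermediate can escape its dependence on the receptor. Any such signal in your bright gate would be added to both age groups, so a twofold deficit could appear much smaller, and you might conclude that age has no effect. More donors would not correct that bias.

STAT1 expressed transiently at high levels can be phosphorylated on Y701 in mouse fibroblasts with no type I interferon receptor. The evidence comes from largely qualitative blots, and certain human lines are free of the effect for reasons not yet known, so your cells need testing.

Before fixing donor numbers, run one donor's fibroblasts and an IFNAR1-knockout derivative, each unstimulated and stimulated, with untransfected and GFP-only controls. Plot phospho-Y701 against GFP. Staining that rises with STAT1-GFP in unstimulated knockouts, but not with GFP alone, would point to overexpression rather than secreted interferon. In that event, stain endogenous STAT1 in untransfected cells, or see whether a dim gate restores receptor dependence. Base the power calculation on fold induction in whichever version passes.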